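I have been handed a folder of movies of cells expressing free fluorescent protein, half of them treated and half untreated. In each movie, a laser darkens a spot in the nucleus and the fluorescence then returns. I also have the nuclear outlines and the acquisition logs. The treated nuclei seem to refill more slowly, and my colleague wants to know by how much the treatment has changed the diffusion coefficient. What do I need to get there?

The bleach takes time, so any slow molecules would linger in the beam and darken disproportionately. A few percent could lower a one-component D without fast diffusion changing. Labs disagree about whether free fluorescent protein has such a pool, so I must check these nuclei. I will simulate the logged bleach and imaging delay, fit one component per condition, and average residuals across nuclei, watching the earliest frames. Only if a slow pool removes a reproducible mismatch will I keep it, and then I will compare fast D and slow fraction separately.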